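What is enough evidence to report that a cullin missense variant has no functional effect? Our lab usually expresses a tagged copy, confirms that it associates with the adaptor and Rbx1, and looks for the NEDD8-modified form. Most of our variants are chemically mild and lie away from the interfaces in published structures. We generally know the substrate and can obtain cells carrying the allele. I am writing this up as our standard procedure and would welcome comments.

Your procedure shows that the ligase is built, but it needs to show that the ligase engages and removes its target. The scaffold can influence how well the adaptor binds substrate, so a variant fitting your whole description could still be inactive. Little evidence exists on how often this happens, so check each one without presuming failure.

Put a function test first. With S as normalized substrate abundance, calculate (S_vector − S_variant)/(S_vector − S_wild-type). Values near one indicate normal activity, and values near zero indicate none. Match expression, avoid saturating doses, and use the score only if wild type clearly reduces S.

Then make two further results mandatory for a neutral call. The adaptor should recover as much substrate, per adaptor precipitated, with the variant present as with wild type. Run this after short proteasome inhibition so that unequal substrate pools cannot hide weak binding. Also, cells carrying the allele should accumulate substrate when you deplete either cullin or adaptor, as several wild-type lines do. No increase after effective depletion suggests that there was little activity left to remove.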